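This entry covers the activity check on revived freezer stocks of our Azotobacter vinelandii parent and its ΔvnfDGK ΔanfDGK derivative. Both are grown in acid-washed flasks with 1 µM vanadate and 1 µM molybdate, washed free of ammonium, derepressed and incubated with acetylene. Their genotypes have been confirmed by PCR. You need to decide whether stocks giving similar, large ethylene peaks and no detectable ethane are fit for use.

1. Check the medium's metals. Under rigorous Mo depletion with vanadate, this mutant can match its parent in both ethylene and ethane, plausibly because NifDK takes up vanadium cofactor. These cultures have ample molybdate, so read their activity as ordinary Mo nitrogenase.
2. Subtract the cell-free blank and normalize for time, volume and density so that the strains are comparable. Expect roughly 14 nmol ethylene/min/mL at OD600 1.
3. Release stocks near that rate. Matching output without detectable ethane is normal, because neither strain needs the deleted genes here.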